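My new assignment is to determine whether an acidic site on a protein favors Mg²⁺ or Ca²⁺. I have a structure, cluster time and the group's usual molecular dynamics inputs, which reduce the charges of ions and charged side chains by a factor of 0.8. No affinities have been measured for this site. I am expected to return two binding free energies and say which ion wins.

Identical settings sound fair, but calcium seems to keep more of its charge beside oxygen than magnesium does. A factor of 0.8 can therefore suit Mg²⁺ yet underbind Ca²⁺, tilting even an ordinary carboxylate toward magnesium by some 3 kJ/mol.

I need a reference with known affinities, so acetate comes first. I will begin with 0.80 for the magnesium system and 0.85 for the calcium system, including the partner's charges and preserving neutrality. Metadynamics on both ion–carbon distance and water coordination should handle the slow dehydration. After standard-volume and activity corrections, my targets are the experimental ranges of −7.3 to −3.4 kJ/mol for Mg²⁺ and −6.8 to −2.5 for Ca²⁺. If either ion misses, I will retune its factor alone.

Only then will I run the protein, calling it selective if it clearly outdoes acetate. These targets are broad, so a small gap will remain undecided. I also cannot assume that 0.85 transfers, since it comes from acetate in SPC/E water. Different water or ion parameters mean calibrating again.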